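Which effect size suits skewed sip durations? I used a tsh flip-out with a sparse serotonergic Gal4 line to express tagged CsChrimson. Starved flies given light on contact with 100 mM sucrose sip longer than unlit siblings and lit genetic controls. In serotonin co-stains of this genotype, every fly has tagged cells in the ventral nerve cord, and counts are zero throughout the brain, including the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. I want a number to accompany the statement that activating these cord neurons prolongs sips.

An activation effect can come from any cell carrying the channel, so the claim has to cover every labeled group. With the broad Trh-Gal4 driver, a tsh flip-out can leave a few SEL and PLP brain neurons labeled, including cells that look sugar-responsive by position. In that case, longer sips must be credited to the cord and both clusters jointly. Your line has zero labeled brain cells in the genotype used for behavior, with those clusters specifically counted, so your statement stands.

For skewed data, use Cliff's delta. Take one value per fly, such as its median sip duration, and pair every test fly with every control fly. Count the pairs in which the test value is larger, subtract the pairs in which it is smaller, and divide by the total number of pairs. The result runs from −1 to 1, and positive values mean longer sips.

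Calculate it against each control, bootstrap over flies for confidence intervals, and report it as the effect of activating these cord neurons in starved flies.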